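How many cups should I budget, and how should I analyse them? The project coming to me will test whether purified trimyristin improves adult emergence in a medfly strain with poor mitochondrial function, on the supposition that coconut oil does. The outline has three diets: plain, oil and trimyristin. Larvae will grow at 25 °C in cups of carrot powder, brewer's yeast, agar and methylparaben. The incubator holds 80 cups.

Before counting replicates, I need to know that the contrast can show what we want. All three arms rest on a diet with an additive that may aggravate the strain's defect. If a common ingredient interferes with just one treatment, more replication only gives me a more precise estimate of a misleading number.

Methylparaben is nipagin, and it can be toxic to mitochondria. In one Drosophila mutant it hides the benefit of purified fats without stopping coconut oil from working, probably because those fats add a stress of their own. I can only suspect the same of medflies. Still, I could fill the incubator and emerge confidently wrong that trimyristin does nothing.

So the budget has to cover masking by the preservative. Three diets, with and without nipagin, in mutant and healthy strains, make twelve conditions. Five cups of 25 newly hatched larvae each come to 60 cups and 1,500 larvae, which fits. I'll make the diet fresh, note any spoilage, and let variation between cups tell me whether a second round is needed.

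The cup will be my unit of analysis. Within each medium I'll take trimyristin survival minus plain survival, then subtract the benefit with nipagin from the benefit without it, and put a confidence interval on that difference. I'll check the healthy strain for small losses, and make no recommendation on trimyristin until both media are scored.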